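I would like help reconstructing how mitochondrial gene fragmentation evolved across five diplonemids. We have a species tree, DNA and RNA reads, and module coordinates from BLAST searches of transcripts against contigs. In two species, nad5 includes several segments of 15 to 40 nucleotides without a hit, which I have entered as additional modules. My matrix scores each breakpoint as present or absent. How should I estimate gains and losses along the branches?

The usual approach is to feed that matrix into ancestral reconstruction, but it may contain breakpoints that do not exist. Clustered A-to-I and C-to-U editing cuts BLAST matches short at module ends. Counting each remainder as a module would turn increased editing into apparent fragmentation.

Repair the matrix first:

1. For each segment, extract both neighbours' gap-facing genomic flanks in transcript orientation, somewhat longer than the segment.
2. Collapse G to A and T to C in flanks and transcript, and extend both matches without gaps.
3. In the original letters, accept only genomic A to cDNA G and genomic C to cDNA T. Discount fits of a few bases, and consider residual junctional T runs as added uridines.
4. Exclude genomic variants using DNA reads, absorb fitting segments into their neighbours, and move the breakpoints.
5. Search all contigs and raw reads equally tolerantly for the rest. Some may be real modules, so score unresolved breakpoints as unknown.

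Then place the corrected breakpoints on a transcript alignment and infer gains and losses by parsimony or likelihood, checking whether the unknowns change your conclusions.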